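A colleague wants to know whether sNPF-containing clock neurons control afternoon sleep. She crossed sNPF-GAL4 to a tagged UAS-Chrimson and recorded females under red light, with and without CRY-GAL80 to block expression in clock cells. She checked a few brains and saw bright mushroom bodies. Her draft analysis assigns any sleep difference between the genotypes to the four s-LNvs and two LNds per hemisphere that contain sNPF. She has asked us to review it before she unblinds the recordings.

The usual reasoning treats a peptide's distribution as the list of cells its driver activates, but a driver may reproduce only part of the gene's regulation. sNPF-GAL4 can light up mushroom bodies while rarely labeling clock neurons, even with antibody-stained 40xUAS-mCD8::GFP. She should expect about zero labeled s-LNvs and LNds per hemisphere in females, and under 0.5 of each in males. Her interpretation therefore depends on expression she has yet to demonstrate.

We recommend the following steps.

1. Stain for the Chrimson tag in the genotypes used for behavior, keeping sexes separate if males are added. Fix around ZT20, twenty hours after lights-on. Identify clock cells with Timeless and PDF, then score the tag within them. Mushroom body signal confirms only that the cross and stain worked.
2. Calculate r, the positives per hemisphere, and f, the fraction of hemispheres that are countable. Examining k positive cells will take about k/(2rf) brains.
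3. If r is near zero, switch to a driver verified in these cells or report a bound. With no positives in n brains, the 95% upper limit on the fraction of brains labeled is 1 − 0.05^(1/n). List animals, hemispheres, identified cells and positive cells.
4. Test CRY-GAL80 against a driver that reliably labels the target neurons. A blank cell says little about repression if it is usually blank anyway.
5. Look for other neurons targeted by both driver and repressor, since these could explain a sleep difference.

Undetectable Chrimson could still be functional, so negative staining would not exclude a clock contribution. The expected counts also rest on limited evidence for one line and establish neither complete absence nor a sex difference. Until her own staining supports more, she should attribute any effect to CRY-GAL80-sensitive neurons within the driver's pattern.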